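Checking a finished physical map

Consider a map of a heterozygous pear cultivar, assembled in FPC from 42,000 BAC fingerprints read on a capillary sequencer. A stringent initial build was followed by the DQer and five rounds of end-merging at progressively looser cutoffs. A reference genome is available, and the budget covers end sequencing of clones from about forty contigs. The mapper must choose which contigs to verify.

Contigs form when clones share bands, which unrelated repetitive regions can also do. Such false joins can enter the initial build and survive the DQer, which merely retries stricter cutoffs. Checking weak merges misses them, but questionable (Q) clones often remain as a warning.

Rank contigs by Q clones divided by total clones, and sequence first from those above roughly 20%. Split only on independent evidence, such as two or more clones anchoring to each of two chromosomes. Results vary between laboratories, so test the threshold against some random low-Q contigs.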